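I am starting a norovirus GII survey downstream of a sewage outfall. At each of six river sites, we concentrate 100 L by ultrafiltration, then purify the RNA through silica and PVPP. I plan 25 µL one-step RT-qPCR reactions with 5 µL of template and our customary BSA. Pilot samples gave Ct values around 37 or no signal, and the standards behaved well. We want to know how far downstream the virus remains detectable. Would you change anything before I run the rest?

Yes, I would add T4 gene 32 protein (gp32). Your weak signals could reflect humic substances that passed through both columns. BSA often wins back a cycle at most, whereas gp32 may win back roughly five to eight, probably by helping reverse transcription.

Make one bulk mix for samples and standards, with final concentrations of 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA. Avoid betaine and GC-rich enhancers, which can make these reactions fail.

This recipe rests on thin evidence and has not helped in every lab, so test it first. Spike norovirus RNA into your worst extracts and clean water. On one plate, run triplicates with no additive, BSA, gp32, and both. Subtract water Ct from extract Ct, accounting for native virus, and choose the mix with the fewest failures and shortest delay.

Then repeat the spike check on every sample, using the GII assay itself, since surrogates can understate inhibition. If a delay exceeds about two cycles, dilute or repurify and retest. Call any negative that stays inhibited inconclusive.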